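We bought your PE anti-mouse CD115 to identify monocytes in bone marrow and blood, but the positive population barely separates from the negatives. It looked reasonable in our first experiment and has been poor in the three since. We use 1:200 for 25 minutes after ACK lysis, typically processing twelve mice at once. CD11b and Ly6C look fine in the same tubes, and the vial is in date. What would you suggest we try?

The likeliest cause is loss of CD115 during processing. It disappears from the surface as samples sit warm, which is easy with twelve mice, while CD11b and Ly6C still stain well.

Collect blood into EDTA and marrow into cold buffer containing 2 mM EDTA, keep everything on ice, and work in groups of three or four. Stain for 25 to 30 minutes at 4°C before lysing, then keep ACK brief. Avoid fixing before staining.

To check, split one fresh sample between this method and your usual routine, including its delay. If both are dim, titrate from 1:50 to 1:400. If that fails and the antibody also stains compatible capture beads poorly, send us the lot number. Meanwhile, CD11b-positive, Ly6G-negative, Ly6C-high cells with low side scatter will approximate classical monocytes.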